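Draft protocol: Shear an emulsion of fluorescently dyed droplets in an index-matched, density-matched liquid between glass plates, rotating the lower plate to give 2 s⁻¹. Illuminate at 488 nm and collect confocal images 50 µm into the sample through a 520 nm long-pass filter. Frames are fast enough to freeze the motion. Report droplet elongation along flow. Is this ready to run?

Comments: Creaming is the obvious worry, but the matched densities dispose of it. The laser does cross moving glass, and hardware in a light path can add patterns that get attributed to the specimen. In small-angle scattering, the fixture can produce streaks that vary with plate angle and imitate flow-aligned domains.

For that to happen, laser light scattered by the fixture must reach the detector and be read as structure. Here the filter rejects the laser wavelength, and shapes come directly from fluorescent outlines inside the liquid. No scattering pattern is recorded, so there is no call for a survey of empty-plate angles or for sector masks. Proceed as drafted.

1. Load without bubbles and focus at the stated depth.
2. Image the droplets at rest.
3. Shear until their shapes are steady, then acquire frames.
4. Measure each droplet's length, width and angle to flow.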